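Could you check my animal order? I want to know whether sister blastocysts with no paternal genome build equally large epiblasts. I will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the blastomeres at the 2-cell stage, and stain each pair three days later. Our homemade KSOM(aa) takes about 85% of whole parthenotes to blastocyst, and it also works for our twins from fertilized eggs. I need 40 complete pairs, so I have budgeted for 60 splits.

Hold the order. Split parthenotes can largely fail in KSOM(aa) that supports both groups you mention, so neither predicts your yield. Start with SAGE 1-Step, a commercial single-step human IVF medium, and pilot it beside another, such as G-TL. Give each about 25 split parthenotes from shared activations. After 72 hours, calculate the fraction of pairs forming two blastocysts. Divide 40 by its lower confidence bound, then allow for activation, splitting and imaging losses. The evidence comes from one laboratory, so let your own pilot set the number.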